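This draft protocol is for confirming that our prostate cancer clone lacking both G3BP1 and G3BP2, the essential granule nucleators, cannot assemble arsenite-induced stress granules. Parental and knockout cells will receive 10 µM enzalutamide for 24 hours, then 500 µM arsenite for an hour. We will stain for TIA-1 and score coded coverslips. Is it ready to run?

Losing the marker along with the target is no concern, because you stain TIA-1.

A single powerful stimulus can disguise partial losses, much as the receptor US28 keeps signalling after heavy depletion, probably by nearly saturating its pathway. Androgen receptor knockdown escapes notice this way above 100 µM arsenite. Its delay appears at 30–60 minutes, fading by 75, in cells that enzalutamide has sensitized to an otherwise inactive 20 µM.

That disguise requires machinery still able to build granules. Your clone lacks essential nucleators, which stronger arsenite cannot replace, so the conventional dose is appropriate.

1. Treat both lines with 500 µM arsenite for an hour, as drafted.
2. Fix, stain and score them together.
3. Expect abundant granules in parental cells and essentially none in the knockout.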